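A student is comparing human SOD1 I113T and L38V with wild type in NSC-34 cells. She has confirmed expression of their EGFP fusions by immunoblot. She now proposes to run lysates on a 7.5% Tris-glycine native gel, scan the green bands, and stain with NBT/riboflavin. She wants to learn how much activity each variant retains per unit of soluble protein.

Endogenous mouse SOD1 clears the stain, does not fluoresce, and migrates very near SOD1-EGFP on such gels.

**How would this affect her ratios?** Overlapping host activity would raise clearing per unit of fluorescence, potentially concealing a variant's defect.

**What should she change?** She should use tdTomato fusions, dividing their background-subtracted clearing by their fluorescence and normalizing to wild type. EGFP still suits imaging and denaturing immunoblots.

**How can she verify separation, given that the evidence is qualitative?** Untransfected and inactive G85R-tdTomato lanes should lack clearing at the fusion positions. Otherwise, she should change the gel percentage or running time.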